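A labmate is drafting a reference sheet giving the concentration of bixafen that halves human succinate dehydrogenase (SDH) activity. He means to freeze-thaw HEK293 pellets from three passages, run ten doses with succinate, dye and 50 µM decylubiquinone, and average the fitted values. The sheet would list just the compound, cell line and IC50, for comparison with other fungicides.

That entry would leave out something that helps determine the number. In freeze-thawed HEK293 cells, bixafen inhibits SDH assays to a different degree once decylubiquinone is added, and averaging passages cannot remove that dependence.

He should use succinate:cytochrome c reductase, read at 550 nm, since the membranes' native quinone sustains it. Near the IC50, he needs replicate bixafen and solvent reactions at zero and 80 µM decylubiquinone, each corrected with a malonate blank. Wherever percent inhibition differs, he should omit the quinone or specify its concentration.

This pathway includes complex III, which bixafen also inhibits in HEK293 preparations. He should therefore titrate with 20 mM glycerol-3-phosphate instead of succinate, using antimycin blanks, and follow any inhibition with a direct complex III assay at fixed decylubiquinol. SDH is the main target if both control IC50s lie far above the succinate value.

He might ask, "What's behind the shift, and would a different explanation change your advice?"

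Competition for the quinone-binding site is likeliest, though quinone could trap bixafen or alter which step limits the rate. All three leave potency tied to the recipe, so put the quinone condition on the sheet.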